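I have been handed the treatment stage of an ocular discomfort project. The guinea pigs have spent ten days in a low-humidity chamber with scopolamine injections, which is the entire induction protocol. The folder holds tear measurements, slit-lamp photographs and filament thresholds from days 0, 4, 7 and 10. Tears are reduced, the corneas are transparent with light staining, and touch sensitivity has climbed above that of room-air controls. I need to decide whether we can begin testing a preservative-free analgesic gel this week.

What I need is a baseline that represents the pain we mean to treat. Day 10 makes me pause, because guinea pigs receiving 0.2% benzalkonium chloride along with scopolamine are barely responsive to touch at about that time, probably from acute corneal injury. They become hypersensitive by about day 21 on the same dosing, so an early baseline points the wrong way.

Our protocol, however, uses only dry air and scopolamine. No preservative has been applied, the photographs show neither edema nor ulcers, and sensitivity is already raised. I have no chemically injured phase to wait out, and another eleven days would add injections without a clear benefit.

I will take day 10 as the baseline and randomize animals to gel or vehicle, balancing their thresholds. The chamber and injections will continue during treatment. At each visit I will count spontaneous blinks before touching the eye, then test all groups together. I will call it relief if thresholds move toward control values relative to vehicle while the corneas get no worse.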